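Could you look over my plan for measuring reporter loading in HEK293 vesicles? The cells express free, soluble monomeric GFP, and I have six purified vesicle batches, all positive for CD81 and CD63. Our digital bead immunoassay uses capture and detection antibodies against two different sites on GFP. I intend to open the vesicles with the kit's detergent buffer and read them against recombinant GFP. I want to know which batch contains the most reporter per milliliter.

Your plan is sound, because both antibodies bind the same soluble molecule. Breaking a membrane into more pieces cannot create more GFP.

I would be concerned if you were capturing CD81 and detecting CD63. That format counts anything carrying both proteins, and Tween-20 can inflate its reading, probably through fragmentation. Its better-supported negative control is roughly 20 minutes of sonication. In your assay, opening the vesicles simply makes the intended analyte accessible, so proceed with ordinary lysis.

1. Lyse equal volumes of all six batches according to the kit instructions.
2. Prepare standards and blanks at the same final detergent concentration, since buffer composition can affect binding.
3. Run two or three dilutions of each lysate and check that the corrected concentrations agree.
4. Spike one lysate with a known amount of GFP to check recovery.
5. Multiply each interpolated concentration by its total dilution factor and rank the batches.

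An unlysed aliquot will estimate how much reporter was already accessible. Expect the lysed one to read higher if GFP is enclosed.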